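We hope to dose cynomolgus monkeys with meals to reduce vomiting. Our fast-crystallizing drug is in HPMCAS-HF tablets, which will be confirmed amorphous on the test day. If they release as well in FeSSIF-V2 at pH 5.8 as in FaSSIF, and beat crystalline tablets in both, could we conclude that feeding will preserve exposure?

Crystallization in storage is the usual worry, but your same-day check covers it. My concern is that one standard value represents a variable environment, and comparisons can reverse as materials move out of their working ranges. In mass spectrometry, peptides that look weak at the default collision energy can look strong at half of it.

Your default probably errs in the favourable direction. Fed monkeys reportedly have an intestinal pH of 5–6, and HPMCAS-HF barely dissolves at the bottom of that range. You might then credit food with better tolerability when the animals simply absorbed less.

Success at 5.8 leaves a sharp drop at 5.0–5.5 untested. Run both products for five hours at pH 5.0, 5.5, 5.8 and 6.0, and check the solids for crystals. Poor release plus crystallization warns of lower, much later exposure. Check that with a fed/fasted crossover sampled to 48 hours.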